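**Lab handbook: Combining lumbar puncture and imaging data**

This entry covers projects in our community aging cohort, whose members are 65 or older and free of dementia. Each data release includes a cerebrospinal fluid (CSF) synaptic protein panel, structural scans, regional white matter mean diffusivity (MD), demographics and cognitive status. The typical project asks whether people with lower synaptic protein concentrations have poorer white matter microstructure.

The customary regression, even with anisotropy thresholding and white matter volume adjustment, overlooks that big ventricles may both dilute proteins and raise MD through CSF contamination.

1. Measure total ventricular and intracranial volumes, because enlargement is relative to head size.
2. Regress the former on the latter and call the standardized residual V. Correlate V with proteins and MD to see whether it tracks both.
3. Most importantly, fit MD ~ protein + age + sex + other covariates with and without V in the same people. Cover every protein and region, because susceptibility may vary.
4. Give both coefficients, their confidence intervals and 1 − (with V / without V), because lost significance may reflect only imprecision.
5. Repeat without cognitively impaired members, who may drive some associations.

Call stable associations independent of ventricular size, and substantially weakened ones inseparable from enlargement. Weakening does not prove artifact, since enlargement also reflects neurodegeneration. Evidence for both mechanisms is limited, so probe them with eroded masks and reference-protein normalization. Without V, list dilution and partial volume as untested explanations.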